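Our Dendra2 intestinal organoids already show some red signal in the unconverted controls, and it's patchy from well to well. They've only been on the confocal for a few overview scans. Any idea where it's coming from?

My best bet is autofluorescence from dead cells in the lumen, which varies with organoid age and health. Image Dendra2-negative organoids at identical settings, and check where the red sits.

1. Luminal or granular signal that also appears in the negative organoids is autofluorescence. Use younger cultures and phenol red-free medium, and measure only the epithelium.
2. Red that mirrors the green and vanishes with 561 nm excitation alone is bleed-through. Scan sequentially.
3. Cellular red that persists with 561 nm alone, only in Dendra2 organoids, is real conversion. A few gentle overviews rarely do this, but a 405 nm channel, strong 488 nm or the eyepiece lamp can. Compare with a never-imaged plate kept in foil, and find organoids using filtered transmitted light.

Whatever the source, take a pre-conversion image of each organoid as its baseline.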